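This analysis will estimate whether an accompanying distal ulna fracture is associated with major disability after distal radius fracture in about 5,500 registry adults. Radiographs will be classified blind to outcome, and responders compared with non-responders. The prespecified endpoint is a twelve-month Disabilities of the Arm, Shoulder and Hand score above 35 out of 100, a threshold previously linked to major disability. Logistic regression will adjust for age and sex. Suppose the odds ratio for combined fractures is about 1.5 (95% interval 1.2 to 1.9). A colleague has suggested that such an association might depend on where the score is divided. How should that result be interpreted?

Let's sketch two score distributions and draw a line at 35. Could that line create the association? It was prespecified and has clinical meaning, so we haven't picked a lucky split. Both groups answer the same questionnaire at twelve months. For scoring error to favor one group, we would need systematically different reporting or much noisier answers, and neither is likely. Another threshold could change the odds ratio's size, but reversing it would require the cumulative distributions to cross. Even then, our result at 35 would still answer the question asked.

What else differs between the groups? Combined fractures may accompany worse radius injuries, frailty or prior disability, which age and sex adjustment won't fully cancel. These could explain part or all of the excess, but that limits a causal claim, and we are estimating an association.

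So we read the result as it stands: combined fractures are associated with about 50% higher odds of major disability at twelve months, adjusted for age and sex, with an interval of 20% to 90% higher. That describes odds, not risk, and doesn't establish that the ulna fracture causes the disability. The cut-off is no reason to discount it.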